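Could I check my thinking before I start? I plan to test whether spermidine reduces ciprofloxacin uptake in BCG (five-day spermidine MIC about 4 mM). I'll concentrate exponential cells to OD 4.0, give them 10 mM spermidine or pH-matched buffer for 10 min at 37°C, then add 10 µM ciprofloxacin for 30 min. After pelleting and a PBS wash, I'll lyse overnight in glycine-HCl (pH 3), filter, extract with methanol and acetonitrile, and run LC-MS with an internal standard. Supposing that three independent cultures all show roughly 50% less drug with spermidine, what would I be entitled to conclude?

Let's see what this assay assumes. Quinolone accumulation methods grew up around bacteria such as E. coli, and they need cells that stay intact during exposure, retain drug through a brief wash, and release it on extraction. BCG has a tough, poorly permeable envelope, which helps with the first two. The overnight acid treatment allows for slower release, and incomplete recovery would cancel if it were similar in both arms.

We might worry that 10 mM spermidine, at 2.5 times the MIC, kills the cells. But that MIC describes growth inhibition of a dilute inoculum over five days, whereas we are exposing a dense suspension for 40 minutes, a small fraction of BCG's roughly day-long generation time. To explain a halving, we would need something like half the cells to lyse or stop retaining drug in that window. That is unlikely, particularly with pH matched. Loss of viability alone need not even lower accumulation, since ciprofloxacin enters passively and de-energised cells pump less out. Plating washed cells at 40 minutes would document this cheaply.

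We should also ask whether spermidine merely displaces drug stuck to the surface. For that to explain the result, at least half the control signal would have to be surface drug that survives PBS. Ciprofloxacin is fairly hydrophilic and mostly zwitterionic near neutral pH, so the wash should remove much of that loosely bound pool. The washing and internal standard also make a twofold ion-suppression artefact from spermidine unlikely.

So we would be entitled to conclude that brief spermidine pretreatment roughly halves ciprofloxacin accumulation in BCG under these conditions, consistent with reduced uptake and unlikely to reflect killing. Your plan supports that reading. A 30-minute endpoint measures the balance of entry and exit, so claiming a particular mechanism, such as porin blockade, would take early time points and efflux controls.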